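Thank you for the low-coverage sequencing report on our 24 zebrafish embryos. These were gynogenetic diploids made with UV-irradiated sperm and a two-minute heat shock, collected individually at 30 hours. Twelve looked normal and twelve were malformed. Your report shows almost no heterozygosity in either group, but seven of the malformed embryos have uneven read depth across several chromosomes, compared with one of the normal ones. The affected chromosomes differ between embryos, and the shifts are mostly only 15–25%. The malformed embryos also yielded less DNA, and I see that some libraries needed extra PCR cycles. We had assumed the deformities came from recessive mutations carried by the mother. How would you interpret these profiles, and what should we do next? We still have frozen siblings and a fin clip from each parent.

My best bet is mosaic aneuploidy from the heat shock in some embryos, but library bias needs excluding first. A 15–25% shift fits gain or loss of one copy in roughly 30–50% of cells, and different chromosomes in each embryo suggests segregation errors. However, low input and extra PCR also distort coverage, and both may simply track malformation. Near-complete homozygosity supports gynogenesis but doesn't establish normal chromosome numbers.

Start with the existing reads. Remove duplicates, mask repeats (especially the long arm of chromosome 4), correct for GC content and plot depth in roughly 1 Mb bins. Aneuploidy gives level steps across chromosomes or arms, whereas bias usually gives waves that follow GC content and worsen with cycle number. Then remake libraries from leftover DNA and frozen siblings with matched input and cycles, including normal embryo DNA diluted to your lowest yield. The same shifts recurring in an embryo's independent library, with flat diluted controls, would be convincing.

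Sequence both fin clips to about 20–30× as well. Father-specific alleles in regions of extra depth would reveal surviving sperm fragments, calling for a recheck of the UV dose.

Recessive mutations remain plausible, since one fully penetrant maternal allele would affect half the offspring. At the mother's heterozygous sites, look for a haplotype shared by similarly malformed embryos and absent from normal ones, then confirm it in siblings. Consider failed doubling too, particularly in the five malformed embryos with even coverage. Haploids are short, homozygous and flat on normalized depth plots, so identifying them takes flow cytometry or chromosome spreads, ideally on fresh embryos.

For the next clutch, include unshocked haploids and normally fertilized eggs with and without shock. Similar defects in the shocked, normally fertilized group would implicate the treatment. If you shock at 13 or 22 minutes, also try 18 minutes (at 28 °C), since embryos tend to tolerate heat best between pronuclear fusion and the first mitosis. Keep embryos that stall for exactly one cleavage cycle, at either one or two cells.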